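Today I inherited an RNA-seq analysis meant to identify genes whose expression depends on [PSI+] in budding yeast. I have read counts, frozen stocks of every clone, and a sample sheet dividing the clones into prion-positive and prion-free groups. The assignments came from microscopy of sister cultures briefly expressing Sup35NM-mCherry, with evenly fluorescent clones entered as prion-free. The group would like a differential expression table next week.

My table can only be as good as those labels, and the prion-free label is unsupported. Strains known to carry [PSI+] mostly fluoresce evenly with this fusion. It is probably clipped into pieces that remain fluorescent but cannot join aggregates. If carriers sit in my reference group, real expression differences will shrink or vanish. I will change those entries to unknown and settle them before fitting anything.

First, I will revive the clones and transform them with Sup35NM-GFP. Sup35NM-TagRFP-T would also do. A verified [PSI+] strain and a [psi-][pin-] strain will get the same plasmid and the same 50 µM copper sulfate. I will image at the earliest time the verified carrier has distinct foci. If it never does, I cannot call any clone negative.

Next, I will set each clone's share of cells with foci against the two controls. Rings and rods get their own column, as they suggest aggregates newly forming in a [psi-][PIN+] clone. Then I will confirm the calls by testing for SDS-resistant Sup35 with semi-denaturing agarose electrophoresis.

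Someone may object that the old plasmid can induce [PSI+]. It can do that and still fail to display existing aggregates. The cleavage explanation itself is unproven, but I can check whether it fits. I would make non-denaturing glass-bead lysates of both controls with each tag, add SDS buffer without heating to preserve fluorescence, and scan the SDS-PAGE gel with its wells attached. Less well signal and brighter fragments in the mCherry positive than in the GFP positive would support it. Blotting would not settle this, because TagRFP-T fusions also break down, apparently into dark pieces.

Finally, I will rebuild the sample sheet from confirmed calls, leave out unresolved clones, and check that both groups still have enough replicates. Then I can run the expression comparison.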